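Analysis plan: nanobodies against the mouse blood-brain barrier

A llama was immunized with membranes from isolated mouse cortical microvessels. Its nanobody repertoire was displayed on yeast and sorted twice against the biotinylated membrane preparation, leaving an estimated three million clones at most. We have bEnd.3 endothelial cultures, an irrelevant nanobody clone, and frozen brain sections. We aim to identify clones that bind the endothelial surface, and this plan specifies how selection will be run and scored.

Subtract the pool on decellularized bEnd.3 matrix in every round, beginning with the first. Microvessel membranes carry extracellular matrix, so matrix binders may outnumber surface binders. Monolayers also deposit matrix, allowing both classes to beat the irrelevant clone. A late collagen depletion would probably miss most of the unwanted clones, because collagen lacks most matrix antigens.

**Plates.** Starting a week ahead, grow cells to 90% confluence and culture for 4–6 days with 500 kDa dextran sulfate. Check tolerance first, since recipes range from 5% to far less. Treat briefly with 0.5% Triton X-100 and 20 mM ammonium hydroxide, without enzymes. Rinse thoroughly and confirm by staining that matrix remains.

**Selection.** Work at 4°C in PBS with 1% BSA.

1. Block matrix and normally cultured confluent cells for 30 minutes.
2. Load four matrix wells of a six-well plate with 8 × 10⁶ induced yeast each, giving tenfold coverage. Rock for two hours.
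3. Combine the unbound yeast with two washes and transfer immediately to the cells.
4. Rock for two hours and wash three times.
5. Scrape into SD-CAA, plate dilutions, and regrow the remainder.
6. Scrape and plate the matrix-bound yeast solely for counting.

**Endpoints.** Recovery on each substrate is yeast recovered divided by yeast applied to it. Report cell recovery divided by matrix recovery every round. A ratio below one means matrix binding dominates. Stop when it is well above one and cell recovery clearly exceeds that of the irrelevant clone run in parallel. Subtraction may be dropped if matrix binding is already at background.

**Validation.** Test single clones on both substrates, then as soluble proteins on live cells and sections. Vessel staining alone will not qualify a clone, since basement membrane binders also outline vessels.

**Limitation.** Evidence for this approach is thin, and measuring subtraction's own contribution would require a parallel unsubtracted arm.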